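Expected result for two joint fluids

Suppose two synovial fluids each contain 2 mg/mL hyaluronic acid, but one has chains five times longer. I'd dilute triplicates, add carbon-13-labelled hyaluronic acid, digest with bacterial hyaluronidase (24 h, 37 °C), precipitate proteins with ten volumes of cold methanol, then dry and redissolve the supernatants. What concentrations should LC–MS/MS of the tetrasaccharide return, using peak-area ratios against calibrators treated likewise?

Digestion reduces long and short chains to the same small fragments, so the tetrasaccharide signal follows the mass of hyaluronic acid present. At equal mass concentration, the fluid with longer chains has one fifth as many molecules but essentially the same number of repeating disaccharides. Chain ends could alter the yield, but they are a negligible fraction of polymers containing thousands of repeats. Longer chains also raise viscosity, but dilution and the first few cuts remove that difference early in a 24-hour digest. The labelled polymer corrects for shared variation in digestion, recovery and ionisation. After correction for dilution, both fluids should return about 2 mg/mL, agreeing within assay precision.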